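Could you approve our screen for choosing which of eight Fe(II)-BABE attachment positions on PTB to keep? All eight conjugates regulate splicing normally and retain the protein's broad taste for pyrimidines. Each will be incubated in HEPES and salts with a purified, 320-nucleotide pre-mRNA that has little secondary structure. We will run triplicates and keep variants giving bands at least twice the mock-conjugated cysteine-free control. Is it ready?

Damage from the substitutions would be the obvious objection, but all eight still regulate splicing.

Look instead at applying a fixed cutoff where an unfussy binder has an entire target available. Binding at many minor sites tends to reduce the contrast at major ones, so useful probes can miss the threshold. On your naked transcript, PTB can cut near many incidental pyrimidine runs, and you might reject informative variants.

Before screening, find out whether dilute nuclear extract improves your ratios. It can do so in spite of scavenging radicals, probably by supplying proteins that fill the minor sites, though how widely this holds is unknown.

Take two or three variants and test each at 0.9 and 1.2 µM on 0.1 µM RNA. Set your present mixture beside one containing 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate, each with its own mock control. Then screen all eight in whichever gives the best reproducible contrast.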